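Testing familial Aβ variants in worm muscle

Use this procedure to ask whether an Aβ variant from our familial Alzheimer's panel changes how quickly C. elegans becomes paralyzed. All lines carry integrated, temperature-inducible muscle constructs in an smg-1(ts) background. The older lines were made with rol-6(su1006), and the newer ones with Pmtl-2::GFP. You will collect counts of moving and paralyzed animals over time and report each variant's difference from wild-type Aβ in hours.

These counts arise because warming inactivates smg-1-dependent RNA surveillance, allowing the Aβ transcript to accumulate in muscle. The timing of the resulting paralysis also varies with the marker. Despite their abnormal gait, Rollers paralyze later than GFP-marked worms with the same construct, so a single control cannot serve the whole panel.

1. Pair lines by marker. This matters most. Give older lines a rol-6 wild-type Aβ reference and newer lines a GFP one, with the same smg-1 background. Otherwise an older variant may look falsely mild and a newer one falsely severe. Controls lacking Aβ cannot reveal this shift.
2. Pilot each marker. Move synchronized third-stage larvae from 16°C to 25°C and score every two hours, starting 12 to 18 hours later. Begin near 12 hours for GFP lines, whose onset a Roller schedule may miss.
3. Score three populations per genotype, totaling over 100 worms, in each of at least three runs, because plates and days vary.
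4. Plot the fraction not paralyzed and read T50, the time at which it reaches one half. Report T50(variant) minus T50(same-marker reference) within each run.
5. Record T50(Roller) minus T50(GFP) for the two wild-type references. Expect a positive number, but never apply it as a correction. The pattern rests on a few strains from one laboratory, its cause is unknown, and copy number or integration site may contribute.
6. Immunoblot for Aβ about 24 hours after upshift. Sum monomer and oligomer signals over the whole lane and normalize to loading, because low expression also delays paralysis.
7. Where possible, retest an important variant in an independent pair with the other marker. A true variant effect should keep its direction even as the absolute times change.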